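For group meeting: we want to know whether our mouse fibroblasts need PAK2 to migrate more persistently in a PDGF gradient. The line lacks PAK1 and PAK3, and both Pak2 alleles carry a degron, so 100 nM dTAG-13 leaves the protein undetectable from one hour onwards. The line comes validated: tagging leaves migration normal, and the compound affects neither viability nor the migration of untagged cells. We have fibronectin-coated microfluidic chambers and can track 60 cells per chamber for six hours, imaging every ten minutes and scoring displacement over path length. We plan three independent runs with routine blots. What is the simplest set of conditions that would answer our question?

The smallest experiment we could run is the tagged line in a PDGF gradient, with either dTAG-13 or vehicle. Suppose persistence fell with degradation. We would know that PAK2 supports straight movement in that chamber, but our question is whether cells need it to become more persistent in the gradient. PAK2 regulates adhesion turnover and protrusion, so losing it could make cells wander on fibronectin under any conditions while leaving their response to PDGF intact. Telling those outcomes apart takes a baseline without the gradient for each treatment.

Do we also need untagged cells or a rescue? The validation already covers effects of the tag and the compound, so those arms would mostly repeat what we know. Compensation by the closest relatives is excluded because PAK1 and PAK3 are absent, and acute degradation leaves little time for adaptation. Timing is straightforward too, since an hour of pretreatment, with compound kept in the medium, covers the whole recording.

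The score deserves a moment, because displacement over path length can fall when cells barely move and tracking jitter inflates their paths. Ten-minute frames over six hours suit fibroblasts, however, and the same tracks give us speed, so this calls for no extra condition. Uniform PDGF would separate a response to the slope from a response to the growth factor itself, but that is a further mechanistic question. Medium without PDGF is enough as our baseline.

We will therefore run four conditions in the tagged line: vehicle and 100 nM dTAG-13, each with the PDGF gradient and without PDGF, under the same flow. All four go into each of the three runs, and we compare the gain in persistence between treatments, treating runs as the replicates. A gain with vehicle that shrinks or disappears after degradation means PAK2 contributes or is required, whereas an equal gain from a lower baseline means the response survives without it. We are confident these four conditions address what we are asking.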